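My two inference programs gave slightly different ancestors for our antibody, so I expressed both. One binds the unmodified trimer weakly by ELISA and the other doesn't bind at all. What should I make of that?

Treat ancestral binding as unresolved. Most likely both antibodies have very low affinity and a residue or two lifts one above the ELISA's detection limit. Binding doesn't make that version the true ancestor.

Look first at where they differ. If it's the HCDR3 junction, where inference is weakest, and the binder matches the mature antibody, it may have retained a helpful somatic mutation. If it's in the V gene, rerun both programs with the same allele database, ideally the donor's own. The other possibilities are that the signal reflects stickiness or damaged trimer on the plate, or that the nonbinder is a poor preparation.

Check both by SEC, repurifying if needed, then run BLI or SPR against tag-captured trimer, titrating Fab to about 10 to 20 µM. Include the mature antibody, an irrelevant antibody and an epitope-knockout trimer. A signal that disappears with the knockout is credible. If neither Fab binds, try multimerized trimer against captured IgG. Swapping the differing residues individually will locate any real effect.

Earlier or less mutated lineage sequences are the best way to settle the ancestry. Without them, carry both forward and favor immunogens that bind both. For screening priming immunogens, though, what most people make matters more than ancestry. If the two differ at a D-J position, search unexposed repertoires for that junction with the position as a wildcard, and prioritize whichever residue clearly leads across donors, even if neither program chose it. Failure to bind an unmodified trimer is common for ancestors, and a different strain may have started the lineage.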